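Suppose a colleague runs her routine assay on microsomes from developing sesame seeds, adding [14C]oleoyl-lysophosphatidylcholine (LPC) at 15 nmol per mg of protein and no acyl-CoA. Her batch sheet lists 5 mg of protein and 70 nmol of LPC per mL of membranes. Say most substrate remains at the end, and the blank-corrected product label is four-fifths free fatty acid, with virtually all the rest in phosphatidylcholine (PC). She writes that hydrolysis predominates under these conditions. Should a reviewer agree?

Yes. A result dominated by fatty acid deserves suspicion when the added LPC far exceeds the membranes' own supply. In safflower microsomes, on limited evidence, such doses can obscure transacylation. Her membranes, however, contain 14 nmol/mg, so her 15 nmol/mg is already at the endogenous level. She also stops with substrate remaining, and other products, including diacylglycerol, carry too little label to alter the balance. Counting PC and free fatty acid is enough here. Accept her conclusion as written.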